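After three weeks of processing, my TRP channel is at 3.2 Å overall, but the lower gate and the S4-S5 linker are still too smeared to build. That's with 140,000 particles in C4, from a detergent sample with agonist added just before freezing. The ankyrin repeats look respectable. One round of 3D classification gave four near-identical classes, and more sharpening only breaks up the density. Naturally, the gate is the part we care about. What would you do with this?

I'd do symmetry expansion followed by focused classification without alignment. Your gate probably occupies several states or breaks C4, and global classification is dominated by the well-ordered bulk.

1. Expand the C4 refinement to 560,000 particle copies, after polishing and CTF refinement. Make a soft mask around one subunit's S4-S5 linker, lower S5 and S6, and TRP helix, including the neighbouring S6. Make a second covering the whole gate to catch concerted changes.

2. Classify in C1 with four to eight classes. In RELION, try T values of 20, 40 and 80, or in cryoSPARC, use a filter resolution of 4 to 6 Å. If classes are identical, raise T or force hard classification. If they're noise, enlarge the mask. Subtracting the micelle and ankyrins may help.

3. Run 3D variability with the whole-gate mask at about 5 Å. Clusters suggest separable states, while a smooth spread suggests continuous motion, in which case reconstruct the extremes.

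4. Refine promising classes locally in C1 with a transmembrane mask. Avoid global searches after expansion, because duplicates can align together and inflate the FSC. Tracing subunit classes back to their parent particles shows whether the tetramers are C4, C2 or mixed.

Before starting, look at the unsharpened and locally filtered maps. A gate at 5 Å will fragment under sharpening chosen for 3.2 Å, and you may already have a traceable backbone. Check the agonist density too, since weak density suggests partial occupancy.

If nothing separates within a week, make new grids. I'd use nanodiscs, since the linker often depends on lipid contacts, with saturating agonist and any required cofactor, such as PIP2. Incubate for about 30 minutes unless the channel desensitises and you need the open state. An apo or antagonist dataset would give you a closed reference and show whether the agonist causes the disorder.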